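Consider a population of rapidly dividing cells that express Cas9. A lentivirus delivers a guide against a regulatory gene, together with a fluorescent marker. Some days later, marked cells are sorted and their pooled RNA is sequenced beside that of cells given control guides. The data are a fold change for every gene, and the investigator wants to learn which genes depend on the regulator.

The marker reports guide delivery, but unedited alleles and in-frame repairs leave some cells functional. Let a fraction f be null, with a target changed r-fold. Functional cells contribute 1 − f and nulls contribute fr, so the pool changes roughly (1 − f + fr)-fold.

For r = 0.25, the pool drops 30% when f is 0.4, but only 7.5% when f is 0.1.

Both quantities depend on time. Initially f rises as guides act and protein decays. Later, competition may lower f, even for a gene scored as non-essential, or compensation may push r towards 1. Either drives the pooled ratio towards 1, so a response visible at days 3–5 can disappear by about day 7.

It follows that you should harvest at the earliest reproducible response. Start with day 4, or day 2 for essential genes, using time-matched controls, and treat a late null as unresolved.

The algebra allows fading without guaranteeing it, and experience is mixed. Check your system on days 2, 3, 4, 5 and 7, since stable proteins or slower division shift the window.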